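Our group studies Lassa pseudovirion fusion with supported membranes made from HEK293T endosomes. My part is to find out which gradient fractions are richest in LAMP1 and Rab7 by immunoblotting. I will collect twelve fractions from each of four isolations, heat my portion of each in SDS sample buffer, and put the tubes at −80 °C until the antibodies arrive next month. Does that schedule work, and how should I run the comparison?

Yes, freeze them as planned. Freezing is a problem when endosomes must later become a membrane for a fusion assay, because that membrane comes out malformed and binds particles without supporting fusion. Your portions will already be denatured in sample buffer and are destined for a gel. A blot requires neither a bilayer nor active proteins.

Treat all the fractions alike, using the same ratio of sample to buffer and the same heating conditions. Divide them into small aliquots so that repeat blots do not require repeated thawing, and label each with its isolation and fraction number.

When the antibodies arrive, warm the tubes until any precipitated SDS dissolves, then mix and spin briefly. Load equal volumes of the twelve fractions from one isolation on the same gel, with a lysate lane as a positive control. Probe for LAMP1 and Rab7, keep the exposures below saturation, and express each band as a share of that marker's total across the gradient. Choose the fractions in which both markers are consistently high across the four isolations.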